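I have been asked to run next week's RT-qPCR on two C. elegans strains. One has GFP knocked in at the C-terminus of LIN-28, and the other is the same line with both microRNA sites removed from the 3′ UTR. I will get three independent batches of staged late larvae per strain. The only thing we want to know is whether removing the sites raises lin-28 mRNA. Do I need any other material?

The GFP deserves a moment's thought. It slightly lowers net LIN-28 activity, and it hides the developmental delay that this very deletion causes in untagged worms. If I were being asked whether the sites matter for development, I would need the same edit without GFP and would score those animals.

But my whole question is about transcript abundance. Deleting the sites raises lin-28 mRNA similarly with and without the tag, so a second pair of strains would not change my answer. The tag does lower early larval mRNA a little, but both of my strains carry it, and I am comparing the mutant with its own parent.

What remains is ordinary qPCR care. I will check that the batches match in stage, place the primers outside the deletion, confirm their efficiency and include controls without reverse transcriptase. After normalizing to stable reference genes, I will report the mutant-to-parent ratio with its spread across the three batches. The two tagged strains are enough, and I will run them as planned.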